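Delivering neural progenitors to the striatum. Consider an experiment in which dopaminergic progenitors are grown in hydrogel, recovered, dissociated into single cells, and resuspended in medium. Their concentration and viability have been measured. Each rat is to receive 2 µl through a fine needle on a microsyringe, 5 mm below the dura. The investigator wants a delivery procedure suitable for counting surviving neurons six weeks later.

The choice of procedure depends on whether the graft has an architecture to lose. When a needle carries a soft, preorganised construct, such as a column of aligned axons, brain tissue entering the bore during descent can compress it against the plunger. Such grafts call for a sealed, pre-slit sheath that is torn open at the target.

These progenitors, however, have been dissociated and are suspended in liquid. They have no tract or arrangement to preserve, so an ordinary open needle is appropriate. A sheath would only widen the wound.

Mix the suspension gently just before loading, and draw it up without bubbles. Open the dura, lower the needle slowly to the coordinates, and inject the 2 µl over several minutes. Leave the needle in place for a few more minutes to limit reflux, then withdraw it gradually. Check the viability of the leftover cells at the end of the session, as it can decline while they wait. At six weeks, count graft-derived neurons in regularly spaced sections and relate the estimated total to the number of live cells injected.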